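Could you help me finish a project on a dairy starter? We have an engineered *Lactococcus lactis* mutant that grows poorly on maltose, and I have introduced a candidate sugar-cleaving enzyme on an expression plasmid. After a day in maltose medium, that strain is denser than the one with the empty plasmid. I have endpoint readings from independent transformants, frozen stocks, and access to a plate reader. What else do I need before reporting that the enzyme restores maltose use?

Reporting now could mistake damage done by the empty plasmid for a benefit of your enzyme. In *E. coli* GR536, empty pBAD30 promotes lysis by prophage ϕ80, and disrupting the cloning site reduces it. Independent transformants would all repeat such an error. The evidence is limited to that pairing and the mechanism is unknown, so test your own system as follows.

Start with the most informative comparison. Grow the untransformed mutant, empty vector, your construct, and a vector with an unrelated insert or deleted cloning site together. A catalytically inactive enzyme is an especially useful addition. If everything except empty vector grows similarly, your rescue is probably spurious.

Have the reader measure OD600 roughly every six minutes. On a linear plot, look for a plateau or decline before about 0.25. Regrowth can erase this by the next day.

Next, repeat the run in rich glucose medium. Lysis there would be hard to blame on an inability to use maltose.

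Collect samples around any stall, centrifuge them, and spot tenfold supernatant dilutions on soft-agar lawns of a sensitive lactococcal strain. The titre per millilitre is the plaque count times the fold dilution, divided by the millilitres spotted. A blank lawn means little if the indicator is resistant. If the receptor is known, loss of plaques on a matched knockout helps identify the phage, and genome sequencing can confirm a prophage. Take viable counts as well, because abundant phage can coexist with almost normal growth.

If the vector proves harmful, substitute the inactive-insert or site-deleted plasmid. Should your host contain FRT-flanked resistance cassettes, try excising them with FLP, which helps in GR536. Any prophage will remain, so confirm that the new control matches untransformed cells without collapsing. An empty vector that passes can stay.

Finally, claim complementation only if your construct beats the validated controls specifically on maltose. Establish the enzyme's reaction by a direct assay.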